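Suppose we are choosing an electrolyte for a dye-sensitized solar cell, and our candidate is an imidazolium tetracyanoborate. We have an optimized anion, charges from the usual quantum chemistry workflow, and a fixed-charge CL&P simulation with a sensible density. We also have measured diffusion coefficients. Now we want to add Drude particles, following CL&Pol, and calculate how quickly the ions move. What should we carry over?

Don't carry over CHELPG anion charges. Once polarization is added, they can make tetracyanoborate cluster and slow both ions roughly four- to sevenfold, however sensible things looked before. Compute atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, average equivalent atoms, keep the total at −1, and then add the Drudes. Scale Lennard-Jones well depths only between cations and anions, because scaling like-ion pairs too can make diffusion ten to twenty times too fast. Support is limited to phosphonium salts at room temperature, so check our liquid's density and diffusion against experiment.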